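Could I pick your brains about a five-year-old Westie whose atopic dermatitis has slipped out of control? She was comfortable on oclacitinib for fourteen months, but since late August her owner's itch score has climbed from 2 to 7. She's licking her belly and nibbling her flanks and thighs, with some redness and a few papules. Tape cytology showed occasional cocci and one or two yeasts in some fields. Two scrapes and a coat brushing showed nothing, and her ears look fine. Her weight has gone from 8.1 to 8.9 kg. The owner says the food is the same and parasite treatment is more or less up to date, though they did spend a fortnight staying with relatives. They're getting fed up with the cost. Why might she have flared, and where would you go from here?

I suspect fleas on top of her atopy. Late summer, patchy parasite cover, a stay in another house and papules with flank and thigh nibbling all fit, and brushings are often negative in dogs that groom. Microscopy alone also misses traces of flea dirt, so if you haven't already, put half of a fresh, crust-free brushing on wet blotting paper and look for reddish halos after ten minutes' drying. A positive may persuade the owners, but treat either way.

- Start an oral isoxazoline for three months, treat the other pets and the house, and ask about the relatives' animals. This also covers Sarcoptes, which scrapes often miss, and Demodex.
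- Check her oclacitinib dose. The range is 0.4 to 0.6 mg/kg, so a 3.6 mg tablet has slipped from 0.44 to 0.40 mg/kg, the very bottom. Ask kindly whether cost has meant skipped doses. One 5.4 mg tablet gives about 0.6 mg/kg.
- The microbes are probably secondary, but even a few yeasts can bother a Westie. Use chlorhexidine and miconazole shampoo twice weekly for three weeks. Those findings don't justify oral antibiotics.
- Seasonal pollen or holiday titbits are also possible, though she should have met the same pollens last year. Hydrocortisone aceponate spray for a week can settle the flare.

Recheck the itch score and cytology at four weeks. If she's clearly better, keep flea control going all year. If not, run an eight-week elimination diet, and then consider lokivetmab or ciclosporin.

I'd tell the owners that her medication probably hasn't stopped working, and that reliable flea control is much cheaper than switching drugs or allergy testing.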